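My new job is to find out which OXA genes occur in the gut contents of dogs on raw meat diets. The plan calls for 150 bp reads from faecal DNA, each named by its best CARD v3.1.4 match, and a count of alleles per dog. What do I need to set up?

I need reference alignments first, since tied matches can spread one gene across names. Here OXA-33 and OXA-140 are just shorter copies of OXA-4, yet they lead where assembly gives OXA-4, perhaps through the ordering of equal hits. I'll trace short entries to complete alleles and assemble each dog's reads.

Before trusting tracing by itself, I need to see whether it discriminates. I'll simulate 150 bp reads from OXA-4 and each close relative, and try merging only if those labels come from OXA-4 alone. Dogs without a complete gene or distinguishing reads will get a family-level call.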